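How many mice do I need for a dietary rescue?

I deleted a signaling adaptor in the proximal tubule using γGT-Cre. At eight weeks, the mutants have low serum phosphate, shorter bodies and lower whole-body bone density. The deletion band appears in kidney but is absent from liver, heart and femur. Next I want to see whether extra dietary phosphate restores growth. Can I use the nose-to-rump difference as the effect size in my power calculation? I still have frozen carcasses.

Normally you would power the experiment on the gap between mutants and controls, but that assumes phosphate could close the whole gap. γGT-Cre can recombine in the spine even when the femur is negative, since these structures have different embryonic origins. If wedged or fused vertebrae shorten your mice, feeding phosphate will not recover that length, and your experiment could be badly underpowered.

Work in this order.

1. Most importantly, run excision PCR on lumbosacral spine from several carcasses, including any deformed ones. Separate cord from vertebrae if possible. Run kidney cortex, femur, tail vertebrae, intestine and endocrine organs alongside, with ear to screen for germline deletion.
2. Radiograph the carcasses before cutting them, even those that look normal. Score tails in new litters from birth, and tabulate defects by genotype.
3. Measure limb length and density separately. If the spine is positive, choose an excision-negative bone as your endpoint, supported by phosphate, PTH and FGF23 measurements.
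4. Follow up a spinal band with a Cre reporter in embryos and adults, and ask whether the labeled cells express your adaptor. If they never do, the deletion may be harmless.
5. Confirm the renal contribution with an independent or adult-induced proximal tubule driver. If your mutants are null/flox, include Cre-negative null/flox controls.
6. Calculate mice per group as n ≈ 16 × (SD/d)², for 80% power at a two-sided 5% level. Here SD is the standard deviation of your chosen endpoint, and d is the improvement expected in supplemented versus unsupplemented mutants. Feed both diets to controls too.

If only half of the gap is recoverable, you need about four times as many mice. The evidence for spinal recombination is limited to one floxed gene, and its link to deformity is inferred, so let your own carcasses settle the choice of endpoint.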